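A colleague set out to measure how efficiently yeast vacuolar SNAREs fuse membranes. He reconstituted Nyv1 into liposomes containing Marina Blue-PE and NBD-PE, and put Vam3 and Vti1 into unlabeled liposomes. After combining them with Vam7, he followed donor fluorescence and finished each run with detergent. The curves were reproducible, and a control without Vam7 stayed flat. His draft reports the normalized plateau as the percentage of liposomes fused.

The draft needs one more experiment, with the dyes on the other partner. Lipid mixing signals from vacuolar SNAREs can depend on which population is labeled, and neither reproducibility nor a flat negative control reveals this.

He should prepare labeled Vam3–Vti1 liposomes and unlabeled Nyv1 liposomes. After confirming that corresponding batches match in size, lipid concentration, protein incorporation and dye spectra, he should run both pairs together across independent preparations and report them separately. A difference beyond preparation variability would suggest lipid transfer or uneven participation. In that case, neither plateau nor their mean should be called the extent of fusion.

Even agreement would leave a need for content mixing and calibration. He should measure E = 1 − F/F₀ at several dye densities in both membranes, using dilution-corrected donor intensities before (F) and after (F₀) detergent. At starting density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x).

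Evidence that content signals also depend on orientation comes only from neuronal SNAREs, so he should test that readout both ways himself.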